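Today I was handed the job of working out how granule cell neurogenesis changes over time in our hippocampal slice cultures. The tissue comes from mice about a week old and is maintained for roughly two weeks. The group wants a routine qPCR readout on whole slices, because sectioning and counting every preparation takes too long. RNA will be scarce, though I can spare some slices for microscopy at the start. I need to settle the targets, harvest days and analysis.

Most people would reach for NeuroD1, since it marks differentiating progenitors in vivo. In culture, though, its bulk mRNA can hover around baseline for 15 days while granule cell production falls about 90%. I would be reporting preserved neurogenesis when little remained. Target choice matters most, so I will measure DCX, adding Hes5 for stem cell-maintaining Notch signaling if the RNA stretches.

Timing comes next. Much of the fall is over by day 3, so my baseline must be freshly cut tissue. Further harvests will be on days 1, 3, 7 and 15, with four to six slices in each pool.

I will take ΔCt as target Ct minus the Ct for ribosomal protein S12, then compute percent of baseline as 100 × 2^−(ΔCt − mean day 0 ΔCt). I anticipate about half for DCX and slightly less for Hes5 on day 3, then 20–30% for both. I must not call these production rates, because the real loss is larger.

The evidence behind those numbers is slim and may not fit our medium, so I need my own validation. Sister slices will get 48 hours of BrdU from day 0 or day 7, then 14 further days in culture before I count BrdU/Prox1 double-positive cells per dentate area. Daily POMC-eGFP imaging, with constant exposure and background subtraction, would also work. Any transcript that stays flat while these decline is out.

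I should also check normal development with fresh age-matched tissue, bleaching with slices not previously imaged, and progenitor death with activated caspase-3 staining, although I doubt any will explain the drop.

If we later add treatments, I will validate the markers again. Anti-inflammatory drugs can make DCX and the reporter disagree, so I will believe a rescue only after counting newborn cells.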